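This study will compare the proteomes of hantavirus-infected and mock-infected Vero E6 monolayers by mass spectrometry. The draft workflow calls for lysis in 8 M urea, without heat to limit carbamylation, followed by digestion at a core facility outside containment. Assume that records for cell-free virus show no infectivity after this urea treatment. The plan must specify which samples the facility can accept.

Acceptance will require validation on infected cells, because urea, like unheated 1% SDS, can inactivate free hantavirus yet leave monolayers infectious. We will first try 0.5% NP-40 substitute for 30 minutes, which can succeed despite being milder, and check whether cleanup makes it suitable for mass spectrometry.

Triplicates of the heaviest infected sample will undergo the final protocol, reagent removal, culture and further passage. PBS-treated infected cells and spiked, processed uninfected lysate must both grow virus. Samples will transfer only if every treated replicate stays negative and biosafety approval follows.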